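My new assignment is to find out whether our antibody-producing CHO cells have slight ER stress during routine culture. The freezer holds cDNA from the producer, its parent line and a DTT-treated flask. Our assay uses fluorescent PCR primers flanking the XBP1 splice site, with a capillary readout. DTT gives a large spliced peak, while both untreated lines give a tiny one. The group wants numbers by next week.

What would a truly unspliced sample look like? I do not know yet. With plant bZIP60, unspliced template can produce a little spliced-size peak during PCR, probably owing to the paired hairpins. XBP1 has similar hairpins, but that does not prove it behaves alike. Repeating my samples cannot settle this, since an artifact would repeat too.

The key addition is therefore CHO genomic DNA, once I confirm that it gives the same unspliced amplicon. I want several reactions at comparable unspliced input, sharing the samples' master mix, cycling and electrophoresis run. I will subtract their spliced-position signal and count only samples more than three standard deviations above their mean.

Next comes a dilution check. If seeing the tiny peak means saturating the big one, any ratio will overstate splicing. In that case I will carry known amounts of synthetic spliced RNA through the assay and calculate interpolated copies × cDNA dilution / micrograms of RNA, less genomic background in those units.

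If neither line passes, I can say only that any splicing lies below our detection limit.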